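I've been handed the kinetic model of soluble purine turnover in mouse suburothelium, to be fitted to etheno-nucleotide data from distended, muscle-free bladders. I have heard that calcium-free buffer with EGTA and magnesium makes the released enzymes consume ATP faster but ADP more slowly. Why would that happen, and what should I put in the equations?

The buffer does have those opposite effects in this preparation, but the cause is less certain. Most likely, the ADP-degrading activity needs calcium more than magnesium. For ATP, calcium might normally act as a brake by competing with magnesium, though that hasn't been demonstrated. Either change could also come from EGTA itself, perhaps through binding trace metals. A competition term would therefore build a guess into my model.

What I can measure is each step's rate in each buffer. An ATP run alone is a poor guide, since its nearly normal AMP output disguises the slow ADP step. The effect also isn't consistent across laboratories, so I want to see it in our material.

I'll request three pools, collected in normal Krebs and washed identically into the two buffers. Each needs separate 2 µM etheno-ATP and etheno-ADP reactions, sampled at 0, 10 and 60 minutes, with enough enzyme for clear ADP loss in controls. The model will get independent ATP and ADP rate constants for each buffer.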